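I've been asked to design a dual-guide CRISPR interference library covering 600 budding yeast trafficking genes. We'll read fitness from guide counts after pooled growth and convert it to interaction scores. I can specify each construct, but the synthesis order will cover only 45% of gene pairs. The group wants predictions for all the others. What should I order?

My instinct is to sample pairs at random, which would be reasonable with about 40% or less missing. I'll be missing 55%, and from half onward a random reference panel paired with every gene can impute better. One possible reason is that it gives genes common partners on which to be compared.

The panel fraction is 1 − √0.55, about 26%, so I'll draft the order around 155 random genes. Before submitting it, I'll take a dense trafficking map and hide everything that doesn't touch a random 26% of its genes. In a duplicate, I'll hide the same number of pairs anywhere. I'll run our imputation on each and correlate predictions with the concealed scores, over 30 fresh draws.

Is the panel certain to help? No. Its advantage holds in computationally masked yeast early secretory data, results conflict from lab to lab, and I can't assume it transfers to a new knockdown pool.

I'll order the panel if it wins consistently, random pairs if it loses, and the less expensive library if they're level.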